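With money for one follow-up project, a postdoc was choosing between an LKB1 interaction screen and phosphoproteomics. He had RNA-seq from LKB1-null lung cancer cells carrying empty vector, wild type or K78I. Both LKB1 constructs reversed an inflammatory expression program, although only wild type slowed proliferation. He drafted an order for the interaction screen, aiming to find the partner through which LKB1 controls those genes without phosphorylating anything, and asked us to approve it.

Hold the order, because the data have not excluded phosphorylation. Despite its kinase-dead label, K78I reportedly keeps roughly 10% of normal activity. That can be enough for nearly normal transcription while leaving growth unchecked, so the screen could be hunting a mechanism that does not exist.

He should first add the inactive D194A allele and repeat the expression experiment at matched protein levels. Alongside it, he should blot phospho-SIK in all four lines, using wild-type lysate diluted into null lysate to confirm detection below 10% of the normal signal. For genes that wild type clearly changes, he should calculate (mutant − vector)/(wild type − vector) from log expression.

If K78I scores near one and D194A near zero, the program probably needs only a little catalysis. Provided that D194A localizes and binds its partners normally, the money should then go to phosphoproteomics. If both alleles rescue, the interaction screen has a sound basis. Until then, his proposal should describe K78I as hypomorphic and leave the mechanism open.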